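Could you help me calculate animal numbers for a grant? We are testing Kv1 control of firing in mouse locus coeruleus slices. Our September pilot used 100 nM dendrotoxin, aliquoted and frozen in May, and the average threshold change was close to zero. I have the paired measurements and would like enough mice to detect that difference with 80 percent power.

Powering on that difference could greatly inflate your animal numbers, because even correctly frozen dendrotoxin may lose potency within weeks. First check, on your rig, that leftovers lower threshold in large deep cerebellar nuclear neurons. Otherwise, repeat the pilot with verified toxin under four weeks old. That cutoff is poorly established, so trust the control most. Match interspike voltage with steady current before comparing spikes, since depolarization can hide a genuine 1.5 to 4 mV drop. Then calculate numbers for the smallest meaningful shift, using the variability of those validated recordings.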